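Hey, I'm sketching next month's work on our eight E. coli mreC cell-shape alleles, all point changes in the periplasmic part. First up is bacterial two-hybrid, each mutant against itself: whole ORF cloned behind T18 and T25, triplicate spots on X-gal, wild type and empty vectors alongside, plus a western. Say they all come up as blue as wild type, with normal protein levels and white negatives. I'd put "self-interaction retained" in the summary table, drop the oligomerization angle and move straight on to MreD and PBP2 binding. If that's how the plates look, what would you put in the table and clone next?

What would blue spots normally mean? With white negatives and normal protein levels, most people would read them as intact self-interaction. Those controls do deal with background and unstable fusions.

Could a mutant have a real assembly defect and still look equally blue? I think it easily could. The assay needs only to bring T18 and T25 close together. Whole MreC has a membrane helix, a coiled coil and a beta-rich domain. A periplasmic point change could break one contact while the others still hold two molecules together. A dimer that can no longer build larger assemblies would still make cyclic AMP.

Does the host add to the problem? Yes, because the reporter strain is E. coli and has its own wild-type MreC, MreD, RodZ and PBP2. These could gather the mutant fusions into shared complexes. Plasmid expression and confinement to the membrane also favour weak contacts. X-gal colour then saturates and hides partial losses.

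Which reading fits eight blue mutants better? All eight might assemble normally. But I would expect much the same plates if several were defective in higher-order assembly. So the result barely separates the two. Would Miller assays settle it? They would help with saturation, but they would leave the surviving contacts and native partners in place. I need a test that reports size without the membrane anchor.

I am fairly sure these plates could not justify dropping oligomerization, though I cannot say that any allele disrupts it. In the table I would write "full-length two-hybrid signal like wild type; oligomeric state unresolved." Next I would clone the periplasmic region of wild type and all eight alleles for purification, keeping the coiled coil and omitting the membrane helix. Compare their assembly by size exclusion across concentrations, after confirming that wild type forms species larger than dimers. The MreD and PBP2 tests can run alongside.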